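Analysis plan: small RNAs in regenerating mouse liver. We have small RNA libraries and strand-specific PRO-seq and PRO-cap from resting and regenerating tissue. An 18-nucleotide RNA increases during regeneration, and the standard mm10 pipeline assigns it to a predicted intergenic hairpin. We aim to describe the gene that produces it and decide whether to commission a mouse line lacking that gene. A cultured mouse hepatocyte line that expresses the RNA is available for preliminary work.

**Rationale.** The assigned locus will be treated as provisional. Expected chance matches number roughly 2G/4^L, which is about 0.08 for length L = 18 and genome size G = 2.7 billion, and biased composition can raise this. Older assemblies also omit most ribosomal DNA (rDNA), so a repeat product can appear to map uniquely elsewhere. Human miR-1275 and miR-4466 both match rDNA as well as their annotated genes. Evidence that repeats supply mature microRNAs is mixed and may not extend to mice, so we will test the source directly.

**Candidate search.** We will search a telomere-to-telomere mouse assembly and a complete mouse rDNA unit with the mature sequence, leaving out the predicted flanks.

**Realignment.** Raw reads will be remapped with multimappers kept and rDNA filtering disabled. The counting reference will contain one full rDNA unit with its intergenic spacer, the candidate loci and housekeeping controls. Signal on that unit represents all copies combined.

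**Boundaries.** We will compare PRO-cap starts and PRO-seq 3′ ends with the RNA's position, assigning reads to a locus only when they extend beyond the shared sequence. If a match lies in a transcribed spacer, where ribosomal precursor signal swamps run-on data, we will use NET-seq with α-amanitin and rRNA depletion to seek reproducible peaks about 50 nucleotides wide with predicted hairpins. Boundaries will be checked in a second cell type.

**Deciding experiment.** Because transcription cannot identify the mature RNA's supplier, we will delete the hairpin in cultured hepatocytes and measure mature RNA in sequence-confirmed clones and parental cells. A target-free synthetic RNA pool will define background. The surviving fraction, other-source mature output divided by total mature output, will be estimated from the clone-to-parent ratio. Repeat counts cannot replace this, because many copies are silent.

**Decision.** We will commission the mouse only if deletion removes nearly all mature signal, and will measure the RNA again in its liver.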